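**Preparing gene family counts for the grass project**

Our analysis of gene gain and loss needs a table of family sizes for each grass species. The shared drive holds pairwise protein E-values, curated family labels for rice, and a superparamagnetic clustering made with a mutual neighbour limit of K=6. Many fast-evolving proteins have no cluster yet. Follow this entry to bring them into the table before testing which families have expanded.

Protein families differ in density, so a K that gathers divergent families can blur compact ones and distort their counts.

1. Restart at K=2 and scan temperature, keeping clusters that melt without subdividing. These capture tight groups.
2. Freeze each and substitute its most central member, so later links cannot reshuffle it.
3. Cluster representatives and leftovers at K=6, 20, 64 and all neighbours, freezing each time to extend coverage safely. Count proteins under their earliest assignment.
4. Check rice labels each round, scoring old and new members separately, because newcomers' usually good accuracy is not guaranteed.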